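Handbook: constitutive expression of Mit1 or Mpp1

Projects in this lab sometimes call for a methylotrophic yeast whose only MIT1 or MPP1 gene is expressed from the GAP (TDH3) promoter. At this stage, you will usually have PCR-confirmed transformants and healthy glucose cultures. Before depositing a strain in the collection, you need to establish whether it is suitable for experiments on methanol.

1. Make verified one-, two- and, if possible, three-copy strains. One copy undersupplies the activator on methanol, so expect weak target expression, with slow growth in K. phaffii and no growth in C. boidinii.
2. Include a native-promoter complement. Its induced expression is your benchmark, and health on glucose proves nothing about rescue.
3. Assay activator, alcohol oxidase, DAS and FLD1 transcripts before transfer and hourly for four hours, because an early advantage can reverse. Use ACT1 for normalization and the glucose-grown complement as the sole calibrator.
4. Test 0, 0.01, 0.1 and 1% methanol for two to three hours. Native alcohol oxidase and DAS transcripts peak around 0.1%, a pattern that added copies may not restore.
5. Monitor growth and formaldehyde for several days, since persistent formaldehyde points to imbalance. Combine equal volumes of supernatant and Nash reagent, hold at 30°C for 30 minutes, and read at 410 nm. Dilute samples to fit 0.04–0.2 mM standards.
6. Deposit the lowest-copy strain that matches the complement's growth and clearance, because more activator is not always better. Where concentration responsiveness matters, stay with the native promoter.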